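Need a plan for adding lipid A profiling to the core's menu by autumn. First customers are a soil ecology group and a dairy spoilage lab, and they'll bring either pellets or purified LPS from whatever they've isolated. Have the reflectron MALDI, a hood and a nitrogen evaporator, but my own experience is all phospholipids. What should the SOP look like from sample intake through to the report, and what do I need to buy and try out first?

Offer negative-ion profiling with provisional assignments. At intake, record organism, biosafety level and growth conditions, requesting 10 mg of washed Gram-negative pellet or 100 micrograms of LPS, plus spare.

Prewash pellets with single-phase Bligh-Dyer, keeping the insoluble residue. Heat residue or LPS in 1% acetic acid at 100°C for one to two hours, partition with chloroform/methanol, and dry the lower phase. Spot with 10 mg/mL norharmane. Report spectra, mass errors, likely compositions, hydrolysis conditions and controls.

Cleavage can vary even within a species, so check that each new isolate's intact LPS disappears on a silver-stained gel. If it persists, try 2%, then 4% acid, checking hourly for up to four hours. Use the mildest that works, and confirm by a second hydrolysis method, watching for phosphate and acyl losses.

Buy norharmane, a heat block, PTFE-capped glass tubes, gel and silver stain supplies, monophosphoryl lipid A and E. coli LPS. Practice on the standards, then E. coli and Pseudomonas pellets, then customer isolates, always with blanks.

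Cardiolipin overlaps lipid A's mass range, so watch for carryover. For silent soil isolates, try positive mode, since some lack phosphate.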